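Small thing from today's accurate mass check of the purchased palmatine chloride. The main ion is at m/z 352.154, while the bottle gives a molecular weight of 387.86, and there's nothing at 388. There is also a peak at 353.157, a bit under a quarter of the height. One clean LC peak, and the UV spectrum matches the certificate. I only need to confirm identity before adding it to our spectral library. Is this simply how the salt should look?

Yes, that is exactly how palmatine chloride should look. The bottle's 387.86 is the average molecular weight of the whole salt, comprising 352.41 for palmatine and 35.45 for chloride. The two separate in solution, and positive mode detects only the palmatine cation. Its calculated monoisotopic m/z is 352.1543, which matches your reading to the digits given. It already carries a permanent charge, so it needs no added proton, and you wouldn't expect anything at 388.

The peak at 353.157 is the carbon-13 isotope peak. It should sit about 1.003 higher and, with 21 carbons, reach roughly 23% of the main peak's height, just as you see. Together with one clean LC peak and a matching UV spectrum, that is enough to confirm a purchased, certified standard, so go ahead and add it.

Enter the precursor as [M]+ at the calculated 352.1543, with the chloride salt noted in the description. Check that the software hasn't defaulted to [M+H]+, because it would then look for about 353.162 and could miss the compound or pick up the isotope peak instead. Record the supplier, lot, retention time and LC conditions too. If the library holds MS/MS spectra, collect them while the solution is out, at around 20, 30 and 40 eV or your usual settings. Expect prominent fragments near m/z 336 and 308.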